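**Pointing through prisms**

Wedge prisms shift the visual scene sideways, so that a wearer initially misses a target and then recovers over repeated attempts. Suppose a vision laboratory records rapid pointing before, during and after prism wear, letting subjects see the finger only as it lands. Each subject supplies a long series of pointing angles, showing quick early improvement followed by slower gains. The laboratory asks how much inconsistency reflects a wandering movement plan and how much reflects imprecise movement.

The answer depends on allowing planning noise to change during learning. In cursor rotation tasks, the fast learning state's noise appears to increase with its magnitude. Holding it fixed can overstate execution variance by roughly half and understate fast planning variance severalfold, without spoiling the mean fit. The evidence is limited and does not cover prisms, so treat scaling as a candidate to test.

Describe pointing angle y as the sum of slow and fast states plus execution noise:

```
y = cᵀx + v;  c = [1, 1]ᵀ;  Var(v) = σ²
x_next = Fx + bu + gv + w
F = A − bcᵀ;  g = (q−1)b
Q = Cov(w) = diag(s², s² + κ²x_f²)
```

The prisms demand compensation u. The diagonal matrix A governs retention, b governs learning from error, and q, bounded by zero and one, is the anticipated share of execution noise.

Estimate parameters subject by subject, maximizing the likelihood from this Kalman recursion for state mean m and covariance P:

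```
S = cᵀPc + σ²;  y ~ N(cᵀm, S)
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Evaluate Q using m_f² + P_ff for x_f². Unrecorded landings take K = 0.

Next compare AIC with two κ = 0 models, whose execution variances are σ² and σ² + λ²(previous error)². Close scores are likely, and residuals are more telling. Form them by subtracting the noise-free trajectory, since filter innovations have had the informative correlation removed. Plot group-average variance and lag-one autocovariance in running 21-trial windows beside equally processed simulations of every candidate.

Autocovariance that climbs after the prisms go on favors planning noise, because altered plans linger. A fall favors execution noise, because misses trigger opposing corrections. So does a strong variance spike on prism removal.

Where scaling is supported, tabulate σ², s², κ, q and fast planning variance averaged over trials, acknowledging that conscious re-aiming may contribute. Establish precision and misspecification bias by simulating and refitting each candidate.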